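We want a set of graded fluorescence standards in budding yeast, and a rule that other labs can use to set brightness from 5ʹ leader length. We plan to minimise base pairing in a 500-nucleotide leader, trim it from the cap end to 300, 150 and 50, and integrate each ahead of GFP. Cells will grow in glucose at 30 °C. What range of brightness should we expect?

All your standards are cut from one sequence optimised for one property. An optimiser gets its result by favouring certain building blocks, and any activity those have comes along in proportion to how much of the sequence you keep.

In a leader, avoiding pairs can enrich short cytosine-rich motifs reported to repress yeast translation. Your longest version would carry the most, and trimming also gives every version a different cap end. You could see something like an eightfold range, but much of it would probably belong to that particular sequence. Another lab following your length rule could get far brighter cells than it intended.

With the motifs excluded and the cap end fixed, expect nearer twofold from 50 to 500 nucleotides. That figure rests on one reporter, and which precaution matters more is unknown, so take both. Keep the first 45 nucleotides and the start codon context identical, and vary the length between them. Bar known repressive motifs and upstream start codons before optimising, junctions included. Then count motifs and recheck pairing at every length before you order the DNA.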